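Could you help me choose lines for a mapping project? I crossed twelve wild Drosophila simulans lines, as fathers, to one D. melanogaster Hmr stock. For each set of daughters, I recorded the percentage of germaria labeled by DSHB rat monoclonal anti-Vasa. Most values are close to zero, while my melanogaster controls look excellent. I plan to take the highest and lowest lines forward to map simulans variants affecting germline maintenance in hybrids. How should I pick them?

Measure the phenotype again with an antibody that sees both species' Vasa before you pick any lines. Your monoclonal does not recognize the simulans protein, which may be the only Vasa detectable in hybrid germaria and egg chambers up to stage 3. A line that maintains its germ cells well could therefore score zero, and you might end up mapping when melanogaster Vasa becomes detectable. Your controls cannot expose this, because their early germ cells make the protein that the monoclonal binds.

First, test a candidate antibody on pure simulans and pure melanogaster ovaries, and require germarial staining in each. A reasonable starting condition for a rabbit polyclonal is 1:500, following a 30-minute fixation in 3.7% formaldehyde, although sera differ.

Second, collect daughters from all twelve crosses at matched ages and temperatures, and apply both antibodies together. Adjust the microscope on the hybrid germaria themselves, where the signal may be faint.

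Third, calculate for each line the share of polyclonal-positive germaria that the monoclonal fails to label. The late appearance of melanogaster Vasa has not been established across strains, so you cannot assume one correction fits every line.

Fourth, check apparent vacancies with Traffic jam for somatic cells and alpha-spectrin for spectrosomes and branched fusomes. If your trait is stem cell retention, require a round spectrosome in a cell at the niche, since differentiating cells can also sit at the tip.

Finally, rank lines by occupied germaria over total germaria scored, recording the antibody and using one stated rule for selecting ovaries. Expect plenty of real loss, including undeveloped ovaries, and keep track of any you exclude. Choose mapping parents whose extreme ranks hold in repeat crosses. Retain your old percentages only as measurements of detectable melanogaster Vasa.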